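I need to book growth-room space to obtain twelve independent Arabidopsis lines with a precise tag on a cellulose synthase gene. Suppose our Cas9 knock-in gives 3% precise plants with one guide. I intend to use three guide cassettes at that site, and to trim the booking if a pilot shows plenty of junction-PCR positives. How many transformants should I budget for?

Your 3% belongs to an already efficient single cassette. At Arabidopsis ROS1, three or four cassettes shrink such a yield severalfold while junction positives stay abundant, so your pilot could leave you badly short.

Labs' results disagree, so check your gene before changing constructs. Run one cassette beside three, with matching donor and Cas9 line and several hundred transformants each. Count correct full-length alleles using primers outside both arms, then divide twelve by the precise fraction. For now, keep one cassette and book 400 plants, plus a margin for chance.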